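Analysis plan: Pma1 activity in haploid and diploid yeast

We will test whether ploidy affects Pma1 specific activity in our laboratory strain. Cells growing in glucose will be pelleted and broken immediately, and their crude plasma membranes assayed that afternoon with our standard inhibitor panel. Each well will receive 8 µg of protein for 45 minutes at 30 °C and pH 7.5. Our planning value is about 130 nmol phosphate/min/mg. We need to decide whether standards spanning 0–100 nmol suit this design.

A planning value needs steep discounting when cells are starved and their membranes stored frozen, since together these steps can leave only background ATPase activity. Our cells go directly from glucose to lysis and are assayed that day, so no discount applies.

We therefore expect 130 × 0.008 mg × 45 minutes, or about 47 nmol of phosphate from Pma1. This sits near the middle of the standards and leaves room for background. We will proceed as designed, make the routine inhibitor corrections, and compare haploids with diploids using independent cultures as replicates.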